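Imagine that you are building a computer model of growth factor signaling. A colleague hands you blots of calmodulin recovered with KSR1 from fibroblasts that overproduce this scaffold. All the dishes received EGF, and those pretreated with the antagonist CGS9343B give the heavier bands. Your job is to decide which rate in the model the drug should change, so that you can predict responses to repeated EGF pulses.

Most of you would raise the association rate. But that predicts extra resting complex, which this drug doesn't produce. EGF rapidly drives calmodulin off KSR1, and the antagonist prevents its departure, leaving a difference that survives immunoprecipitation.

So request an EGF-only time course, followed by vehicle and drug with and without EGF. Normalize calmodulin to captured KSR1, calling resting vehicle one. If vehicle falls toward zero while drug stays near one, reduce the EGF-triggered release term. The evidence comes from overexpression, so test normal KSR1 levels before extending your model.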